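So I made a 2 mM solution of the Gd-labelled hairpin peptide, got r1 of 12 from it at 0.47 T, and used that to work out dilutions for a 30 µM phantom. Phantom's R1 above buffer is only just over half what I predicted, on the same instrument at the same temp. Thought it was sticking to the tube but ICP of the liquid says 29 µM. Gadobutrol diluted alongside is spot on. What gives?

The peptide is probably self-associating at 2 mM. Hairpins often do, and the slower tumbling raises r1 at 0.47 T. At 30 µM you would have mostly monomer, with an r1 of about 6.5 to 7 judging by your phantom. Your ICP and gadobutrol results largely rule out losses and instrument error.

To test it, dilute the stock to 1, 0.3, 0.1 and 0.03 mM in the same buffer, and plot (R1 minus buffer R1)/[Gd] for each tube. A decline from 12 towards a plateau supports association. Remeasure the next day in case the aggregates come apart slowly.

If the values stay near 12 until the lowest point, check your blank against the phantom's exact buffer, since the shortfall is only about 0.16 s⁻¹. Also compare the pH of stock and phantom, because residual TFA can acidify a concentrated peptide and alter its behaviour.

For the next phantom, calibrate over about 20 to 100 µM in the final medium at the working temperature. Around 50 to 55 µM should give the 0.36 s⁻¹ increase you wanted, but measure one tube before making the batch, as r1 may start to climb with concentration.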